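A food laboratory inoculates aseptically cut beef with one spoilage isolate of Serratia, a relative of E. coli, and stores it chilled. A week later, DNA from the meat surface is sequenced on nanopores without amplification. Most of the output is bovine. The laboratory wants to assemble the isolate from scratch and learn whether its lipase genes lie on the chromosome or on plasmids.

Native DNA from Dam-positive bacteria carries 6-methyladenine at sites roughly 256 bases apart, whereas cattle DNA lacks this pattern. A five-kilobase read therefore offers about twenty tests of origin, requiring no bacterial reference. Failure to align is weaker evidence, since bovine repeats also fail and can produce entangled contigs and phantom plasmids. Hence, basecall for 6mA, remove bovine matches, and compute each read's methylated fraction of confidently called Dam sites. Assemble those scoring above nearly all bovine reads. This extrapolates from limited E. coli evidence, so confirm a distinct methylated peak and an assembled dam gene.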